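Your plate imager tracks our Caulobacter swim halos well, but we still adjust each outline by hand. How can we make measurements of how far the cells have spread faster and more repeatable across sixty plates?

I'd replace the hand adjustments with one fixed rule for the halo edge, applied to the whole batch, and review only the plates that fail a check. Exported images can be processed this way with a Fiji macro.

1. Make the plates alike. Pour a fixed volume, such as 25 ml of 0.3% PYE agar per 90 mm dish, and dry them equally. Inoculate 1 to 2 µl of density-matched culture at the same depth, using a position template.

2. Fix the imaging. Lock exposure and focus, remove lids, and use oblique lighting against black if you can. Photograph at a set time, typically after two to three days at 30°C, in the order you inoculated.

3. Define the edge. Mask the rim, subtract an uninoculated plate image, and average the intensity in rings around the inoculation point. Take the outermost radius that stays above the local background by about three standard deviations. Avoid thresholds based on peak brightness, since the dense centre varies between strains.

4. Flag the exceptions. Calculate the radius in eight sectors, report the median, and inspect plates where sectors differ by more than about 10%. Save an outline overlay for each, so you can scan all sixty in one montage.

5. Validate once. Have two people measure a dozen plates blind, including your faintest halos, and compare their results with the automatic ones. Then keep the settings fixed.

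For irregular halos, threshold the area and convert it to an equivalent radius. If faint edges or bubbles defeat thresholding, train a pixel classifier in ilastik, using your corrected outlines as a guide.

Include wild type on every plate where space allows, because normalising to it removes much of the variation between plates. If you can image three times during steady expansion, use the slope of radius against time, which is less sensitive to inoculum size, lag and exactly where the edge is drawn.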